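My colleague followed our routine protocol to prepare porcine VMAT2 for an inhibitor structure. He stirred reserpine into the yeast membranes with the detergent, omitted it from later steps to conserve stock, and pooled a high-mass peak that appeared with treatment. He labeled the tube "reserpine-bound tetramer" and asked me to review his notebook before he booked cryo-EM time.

Neither claim on the label is established. A recruited host complex could explain the peak, so he should search its peptides against yeast proteins. More importantly, reserpine supplied only at extraction may now be absent, despite being called irreversible.

I recommend loading the purified pool for two hours on ice at 100 µM, keeping drug in excess over protein. This uses little stock, and the gradient that accelerates binding is not essential. Since other groups' outcomes are inconsistent, he should reserve an untouched portion, compare both maps, and build reserpine only where density supports it.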